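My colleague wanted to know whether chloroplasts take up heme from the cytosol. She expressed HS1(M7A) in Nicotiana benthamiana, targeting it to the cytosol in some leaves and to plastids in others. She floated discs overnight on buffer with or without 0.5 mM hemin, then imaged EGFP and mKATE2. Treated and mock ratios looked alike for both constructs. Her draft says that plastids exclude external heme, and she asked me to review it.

The cytosol did not respond either, so the hemin probably never reached the plastids. Poor uptake without surfactant is the likely, though unproven, explanation. Have the leaf change its own heme instead. Treat discs for 24 hours with 0.5–2 mM 5-aminolevulinic acid (ALA) in darkness to raise it, or 125–500 µM gabaculine to lower it. Relative to mock, EGFP/mKATE2 should fall and rise, respectively, in the cytosol, plastids and mitochondria, although nuclei barely respond. Results differ between labs, so repeat hemin beside ALA. If only ALA works, suspect delivery.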